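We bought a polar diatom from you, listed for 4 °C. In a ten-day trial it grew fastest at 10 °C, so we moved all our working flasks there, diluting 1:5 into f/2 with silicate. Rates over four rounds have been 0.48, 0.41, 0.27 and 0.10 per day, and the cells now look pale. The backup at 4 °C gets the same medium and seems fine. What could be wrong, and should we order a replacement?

Most likely 10 °C is above what this strain can tolerate long term. Polar diatoms can grow faster for several generations while heat damage accumulates, so a ten-day trial can overestimate the best temperature. You shouldn't need a replacement, since your backup is healthy, and that also largely clears the medium.

The causes worth considering, in order, are these.

1. Chronic heat stress best explains the accelerating decline and pale cells. Restart from the backup at 4 °C, and log the temperature in a flask of water at the warmer position, since lamps may push it above 10 °C.
2. The light may differ between the two locations, and too much would worsen the bleaching. Match the backup's day length and intensity, typically 20 to 50 µmol photons per square metre per second.
3. Transfers may have come too late for the faster growth, so that each round began with starved cells. This is only likely if the flasks were reaching a plateau, in which case transfer earlier or dilute 1:10.

To tell these apart, inoculate duplicate flasks from the backup at 4 and 10 °C under matched light, and transfer during exponential growth. If only the 10 °C set declines over three or four rounds, temperature is responsible. If you have a suitable fluorometer, falling Fv/Fm should show the stress sooner.

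Meanwhile, start new working flasks at 4 °C, diluting 1:5 into prechilled medium and keeping them cold during handling. Subculture a separate reserve first. The pale cultures may recover after two or three weeks at 4 °C in dim light, but I wouldn't use them for experiments.

If you want faster growth, try 6 or 7 °C on a side line, and adopt it only once the rate has held for about five transfers. Should the backup also start to fade, contact us about a replacement, with your temperature, light and transfer records.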